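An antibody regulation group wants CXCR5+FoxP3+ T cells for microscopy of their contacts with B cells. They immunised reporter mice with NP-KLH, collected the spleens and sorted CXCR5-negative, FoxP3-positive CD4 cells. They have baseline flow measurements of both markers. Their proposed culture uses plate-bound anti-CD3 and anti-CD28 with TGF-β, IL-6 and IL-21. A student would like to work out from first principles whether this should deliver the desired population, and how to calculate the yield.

The choice of culture follows from how a cell comes to be counted as double-positive.

1. A cell must carry CXCR5 and FoxP3 at the same moment. The double-positive fraction is therefore the fraction that is FoxP3+ at harvest, multiplied by the fraction of those cells expressing CXCR5. A treatment meant to raise the second term is useful only if it spares the first.

2. The first term depends on where FoxP3 was acquired. When naive cells gain it in culture, it is fragile. IL-6 with IL-21 largely eliminates it, and neutralising IL-2 also reduces it. The product then becomes small even if CXCR5 is plentiful.

3. Naive cells consequently need a sparer recipe. TGF-β from the moment of activation, with IFN-γ and IL-4 blocked and IL-2 neither supplied nor neutralised, supports both terms over 3.5 days.

4. Now consider this group's input. The cells were sorted as FoxP3+ from the spleens of immunised animals, so their FoxP3 was established in vivo. Tregs of this origin retain it in IL-6 and IL-21 when TGF-β is included. The cause of the loss in step 2 is absent.

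5. With the first term staying high, the remaining task is to raise the second. These Tregs gain CXCR5 under the proposed cytokines, so the group should proceed with its plan, stimulating on the coated plates with TGF-β, IL-6 and IL-21 at its usual doses.

6. At harvest, the student should count live cells and stain an aliquot for surface CXCR5 and intracellular FoxP3, since a fluorescent reporter can persist after the protein has gone. The yield equals the live CD4 cell count multiplied by the double-positive fraction.

This reasoning predicts that the culture will work, but does not fix a percentage. Comparing the harvest stain with the baseline measurements will supply that for their own cells.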